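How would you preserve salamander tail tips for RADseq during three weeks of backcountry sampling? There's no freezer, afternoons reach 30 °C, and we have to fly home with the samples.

I'd use 95 to 100% undenatured ethanol, which should keep DNA good enough for RADseq through three weeks at those temperatures.

- Put about 5 mm of tail straight into 1.5 mL in an O-ring screw-cap tube, keeping at least ten volumes of ethanol to one of tissue.
- Replace the ethanol after one or two days, because water from the tissue dilutes it.
- Clean tools with bleach and rinse well between animals.
- Keep tubes shaded deep in your pack, and use pencil or solvent-proof labels, since ethanol removes marker.
- Freeze at −20 °C or colder once home.

The flight needs arranging beforehand. IATA special provision A180 covers noninfectious specimens in small amounts of ethanol, with heat-sealed double bagging, absorbent, strong outer packaging and labelling, but confirm that your airline accepts them in baggage. If it won't, pour off the ethanol just before flying and refill on arrival. Well-dehydrated tissue tolerates a day like that.

If ethanol is hard to obtain at your destination, use salt-saturated DMSO and EDTA buffer (DESS) or DNA/RNA Shield. Both are nonflammable and work at ambient temperature, with DESS being cheaper. Slit thicker tips so the buffer penetrates.

Carry your collecting permits, and check import rules early if crossing a border, as salamander restrictions aimed at Bsal can cover tissue.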